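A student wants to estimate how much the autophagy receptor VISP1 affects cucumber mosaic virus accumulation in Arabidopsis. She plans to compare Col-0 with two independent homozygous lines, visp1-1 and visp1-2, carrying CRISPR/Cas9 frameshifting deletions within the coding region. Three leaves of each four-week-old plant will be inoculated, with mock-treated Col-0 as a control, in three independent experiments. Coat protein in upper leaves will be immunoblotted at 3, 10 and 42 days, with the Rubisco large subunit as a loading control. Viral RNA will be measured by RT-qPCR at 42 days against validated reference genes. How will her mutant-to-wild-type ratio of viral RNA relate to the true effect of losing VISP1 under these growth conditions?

A frameshifting deletion changes every codon downstream of the lesion and usually brings an early stop. Even if the transcript survives, its product lacks the normal sequence from that point on. An autophagy receptor must bind both its cargo and ATG8, so such a fragment is unlikely to work.

Could these plants still make functional VISP1? That would require a deletion that spares the essential regions, or a rescue by downstream initiation or altered splicing. VISP1 is a very small protein with little sequence to spare, and nothing here suggests such a rescue. Both lines are homozygous, so there is no intact copy, and they can reasonably be treated as nulls. Agreement between them will also argue against off-target effects.

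Her mutant-to-wild-type ratio should therefore match the true effect of losing VISP1 on viral RNA in the sampled tissue at 42 days, within experimental error. A ratio of two, for example, would mean that its loss about doubles accumulation. She should report each line's ratio with a confidence interval across the three experiments.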